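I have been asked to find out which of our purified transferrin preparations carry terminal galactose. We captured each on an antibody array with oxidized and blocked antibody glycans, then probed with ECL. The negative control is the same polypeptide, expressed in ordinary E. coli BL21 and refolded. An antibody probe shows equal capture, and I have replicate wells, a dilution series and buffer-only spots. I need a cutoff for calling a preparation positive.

I should use the bacterial protein as planned and set the cutoff at the mean of its replicate wells plus three standard deviations.

I would hesitate if the control came from yeast. ECL, GSL-1 and EEL are sold as galactose lectins, yet they can bind a yeast glycoprotein showing only high-mannose N-glycans. The ECL and GSL-1 signals can even exceed those of a galactosylated form, so a cutoff based on that control could hide real positives. Mannose cross-reactivity is a plausible but unproven cause. Results differ between labs, so anyone using yeast material should check its binding with their own lectin.

My control came from BL21, which does not N-glycosylate proteins. It has no high-mannose glycans to bind, and I have no reason to replace it.

I will take the usual look at the control beside the buffer-only spots, calculate the cutoff, and compare preparations where signal still rises with input. Those above the line are ECL-positive, and I will confirm galactose by the usual loss of signal after β1-4-galactosidase.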